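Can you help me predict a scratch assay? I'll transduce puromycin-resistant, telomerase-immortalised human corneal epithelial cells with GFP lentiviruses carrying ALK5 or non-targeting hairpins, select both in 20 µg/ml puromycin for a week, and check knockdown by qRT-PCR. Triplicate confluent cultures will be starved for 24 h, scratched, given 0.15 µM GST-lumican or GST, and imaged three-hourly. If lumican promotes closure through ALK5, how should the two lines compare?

The non-targeting line should close faster with GST-lumican than with GST, while the ALK5 knockdown line should lose most or all of that advantage. Partial knockdown would probably leave a partial response.

Could the virus, hairpin expression or puromycin blunt healing on their own? Both lines receive all three, so those stresses would not explain a response lost only with the ALK5 hairpin. A clear lumican response in the non-targeting line will show directly that the handling has left the cells competent. Since the parental cells already resist puromycin, judge successful transduction by GFP and your qRT-PCR, as survival alone won't establish it.

Compare lumican with GST within each line, using closure rates from the three-hourly images, and then test whether that gain differs between lines. Losing ALK5 may shift baseline closure by reducing the cells' own TGF-β signalling, so the two GST curves need not overlap. Knockdown cells that still migrate but no longer speed up with lumican would support a requirement for ALK5.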